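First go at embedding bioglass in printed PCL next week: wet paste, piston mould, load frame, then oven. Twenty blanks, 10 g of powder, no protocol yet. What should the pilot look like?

Use the pilot to find conditions that get glass to the centre without crushing or collapsing the scaffold. I'd allocate four blanks to oven trials, nine to pressing, five to repeating the best condition, and two as untreated and heat-only controls. Weigh and measure them all first.

Start with the oven, since PCL melts near 60 °C and embedding needs slight melting. Try blanks packed in paste, which supports the struts, at 58, 61, 64 and 67 °C, starting with 45 minutes and a thermocouple alongside. Choose the lowest temperature at which glass survives washing and the struts keep their shape.

Use particles below a fifth of the pore width, at roughly 60 wt% solids. Mix about 1 g of powder at a time, immediately before pressing, because bioglass reacts with water. Ethanol is better if preserving the glass surface matters, but let it evaporate fully before heating.

In a vented mould with about 1 mm around the scaffold, try 0.5, 1 and 2 MPa in triplicate (about 40, 80 and 160 N for a 10 mm piston). Press at 100 to 200 mm/min straight to the target, with force and travel limits. A few mm/min can reach the same load yet leave little coating, probably because the paste dewaters before it gets in. Your paste may need a different speed, so a cake on top with a bare centre calls for faster pressing first, then thinner paste. Lost height calls for less load.

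Dry, heat with the packed powder in place, cool, sonicate in ethanol to clear loose glass, dry again, then reweigh and section. If pressing damages everything, try vacuum infiltration with a thinner slurry.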